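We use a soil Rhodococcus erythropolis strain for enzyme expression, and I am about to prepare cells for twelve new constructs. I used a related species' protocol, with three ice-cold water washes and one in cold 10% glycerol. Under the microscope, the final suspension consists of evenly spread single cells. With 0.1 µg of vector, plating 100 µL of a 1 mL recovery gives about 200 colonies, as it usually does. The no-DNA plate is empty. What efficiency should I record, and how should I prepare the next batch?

Colonies on these plates arise when cells take up plasmid during the pulse, survive, and express resistance. You see only the share that you spread, so the count must be corrected for both the DNA added and the fraction plated.

You plated one tenth of the recovery. The efficiency is therefore 200 ÷ (0.1 µg × 0.1), or about 2 × 10⁴ transformants per microgram. That is ample for introducing twelve finished constructs.

A borrowed cold protocol can be troublesome when an actinomycete clumps during washing and then transforms poorly. In that case, room-temperature washes are worth testing before the pulse is changed. Your finished suspension consists of single cells, however, and your yield is dependable. Keep the cold washes and proceed as usual.

1. Grow the strain in the same medium to your usual harvest density, making enough for twelve constructs, two controls and a few spares.
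2. Chill and pellet the culture as before.
3. Wash three times with ice-cold water and once with cold 10% glycerol, resuspending fully each time to remove salts.
4. Resuspend at your normal final density and hold the cells on ice.
5. Pulse one aliquot with 0.1 µg of each construct, using low-salt DNA and your established settings. Include the original vector as a positive control and one aliquot without DNA.
6. Recover in 1 mL for the usual time. Plate 100 µL, then concentrate and plate the remainder in case a construct gives fewer colonies.
7. Count plates with well-separated colonies and apply the same calculation, using the appropriate fraction for each plate.
8. Confirm that the no-DNA plate is empty, restreak a few colonies per construct, and verify them by PCR.

If one construct performs badly while the vector control behaves normally, examine that construct's DNA quality, size and insert, since the control shows that the cells are competent.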